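Coarse powder from a magnetic freezer mill seems to call for more speed. Yet dried root can grind finest at a middling rate, probably because faster field reversals cut the impactor's stroke short.

Likewise, scarce nuclei from frozen shrimp digestive gland seem to call for more detergent. Thawing in buffer already frees them, however, and detergent probably attacks them once exposed. In both cases, extra effort destroys the gain.

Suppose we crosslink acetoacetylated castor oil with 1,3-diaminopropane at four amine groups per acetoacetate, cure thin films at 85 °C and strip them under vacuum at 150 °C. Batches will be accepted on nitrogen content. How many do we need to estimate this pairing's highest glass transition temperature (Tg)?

One input is set high without comparison, and useful output can peak well below such settings.

| Case | Input | Loss |
|---|---|---|
| Mill | Speed | Fineness |
| Gland | Detergent | Intact nuclei |
| Film | Diamine | Possibly crosslinks |

Replicates might therefore agree closely on an underestimate.

In acetoacetylated polyglycerol, excess leaves this diamine attached at one end. The free end probably closes onto its own enamine, giving a six-membered aminal that links no chains and survives stripping. Tg peaks near stoichiometry and then falls, although nitrogen content looks right. Longer diamines give a plateau.

For castor oil this is only a suspicion. Before replicating, compare ratios of 1.0, 1.2, 1.5, 2, 2.5 and 4, with a long diamine as control. Then replicate at the best ratio, set the batch number from the scatter there, and accept batches on swelling or rubbery modulus.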